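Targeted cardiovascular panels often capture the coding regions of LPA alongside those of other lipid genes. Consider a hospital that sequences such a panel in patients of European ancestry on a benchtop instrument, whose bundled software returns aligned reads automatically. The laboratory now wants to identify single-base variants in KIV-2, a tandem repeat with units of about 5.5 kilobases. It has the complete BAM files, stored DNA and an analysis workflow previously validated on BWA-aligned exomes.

The usual approach is to cut the repeat's reads out of the supplied BAM and realign them to one unit, assuming that this erases the first alignment. It does not. The instrument's software has already divided reads between KIV-2 and nearly identical neighbors. Reads placed elsewhere never reach the caller, while intruders supply false variants. Even a reimplementation of the validated aligner may accompany a substantial loss of accuracy. Evidence on whether software, settings or reference is responsible is thin, so treat any change as unvalidated.

First, standardize the alignment. Unless the headers confirm an identical pipeline, obtain raw reads, or group the entire BAM by read name and convert it to paired FASTQ. Remap everything with the validated aligner, version, options and whole-genome reference, even though the panel covers few genes. Omit this only if a subset processed both ways gives matching calls.

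Second, determine subtype. Count LPA reads containing a short motif spanning the T allele at KIV-3 exon 1 position 86, after confirming that the panel covers it. Counts above the mean plus two standard deviations of known noncarriers sequenced on this panel predict KIV-2B carriage. The marker is imperfect and established only in Europeans.

Third, extract within strict repeat boundaries, retaining multimapping reads. Use the whole repeat for predicted carriers. Otherwise, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction, which attracts misplaced reads.

Fourth, realign to one unit and call variants down to about 1% where depth permits. The calls cannot identify which copy carries a variant.

Finally, compare a subset with repeat-specific amplicons, because exome accuracy need not transfer to a panel. Calculate F1 = 2TP/(2TP + FP + FN) for each subtype, where TP, FP and FN count true, false and missed calls. KIV-2B variants at exon 1 positions 14, 41 and 86 should have similar fractions, and their presence in nearly everyone suggests misassigned reads.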